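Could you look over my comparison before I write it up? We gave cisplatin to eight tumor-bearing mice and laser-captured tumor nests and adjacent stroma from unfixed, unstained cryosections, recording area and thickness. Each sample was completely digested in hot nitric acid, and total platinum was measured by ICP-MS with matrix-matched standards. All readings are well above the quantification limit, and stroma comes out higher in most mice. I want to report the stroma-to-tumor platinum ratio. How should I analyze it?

Microdissected samples give misleading ratios when drug degrades during handling or resists extraction unequally across tissues. That is when each tissue needs checking against homogenates from the same animals. You, however, measured total platinum after complete digestion. The element survives any breakdown of cisplatin, and digestion releases it however it was bound, so the usual paired analysis is right.

Express platinum per captured volume and calculate each mouse's log stroma-to-tumor ratio. Average these, compute a 95% t interval, and exponentiate. Report the result as a ratio of total platinum, without recovery scaling.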